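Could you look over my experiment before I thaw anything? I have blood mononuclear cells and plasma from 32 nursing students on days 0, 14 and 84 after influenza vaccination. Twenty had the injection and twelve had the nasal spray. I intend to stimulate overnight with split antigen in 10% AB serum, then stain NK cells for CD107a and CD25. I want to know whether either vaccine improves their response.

Staining those two markers in a common serum is customary, but the serum's influenza antibodies support both before anyone is vaccinated. Your visits could look nearly identical. Nor will CD25 reliably report T cell help, since it relies on IgG and type I interferon, with no detectable IL-2 requirement.

I would run two plates.

On the first, give each student's day 0 cells their own day 0 or day 14 plasma, with and without antigen, for six hours. Compare background-subtracted CD107a separately for each vaccine. Plasma may increase it after injection, but do not expect that after the spray. Laboratories disagree even on the direction, so let this plate establish yours.

On the second, culture all visits for 18 hours, with and without antigen, in 10% intact or protein G-depleted serum from one lot. Make IFN-γ your endpoint, subtracting the day 0 response within each medium. Confirm that depletion spares it while reducing CD107a and CD25. Analyze cytomegalovirus-positive students separately, because their small boost dilutes the average. Expect any enhancement to fade by day 84.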